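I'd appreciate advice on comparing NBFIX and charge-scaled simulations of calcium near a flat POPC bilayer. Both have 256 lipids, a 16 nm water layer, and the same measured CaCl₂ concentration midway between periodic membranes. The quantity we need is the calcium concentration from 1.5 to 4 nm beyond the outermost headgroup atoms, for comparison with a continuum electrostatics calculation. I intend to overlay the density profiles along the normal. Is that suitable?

Yes, use the profiles. They mislead when the question concerns binding within the headgroups, where hydrated and lipid-coordinated calcium share a depth and NBFIX changes their proportions. That question calls for counting ions within 0.325 nm of lipid oxygens. Your window starts 1.5 nm beyond the headgroups, so no ion in it can touch a lipid, and density measures exactly what you need.

Discard the equilibration period and center the bilayer in each frame. Bin calcium positions along the normal, divide by bin volume, and average over frames and both sides. Multiply ions per cubic nanometer by 1.66 to obtain molarity.

Use the same definition of the surface in both models, and overlay the curves across your window with uncertainties from time blocks. Check that they reach a flat bulk value and that early and late blocks agree. Then compare them with the continuum curve at that bulk concentration. Any effect that differing surface charge has on this region will already appear in the profiles.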